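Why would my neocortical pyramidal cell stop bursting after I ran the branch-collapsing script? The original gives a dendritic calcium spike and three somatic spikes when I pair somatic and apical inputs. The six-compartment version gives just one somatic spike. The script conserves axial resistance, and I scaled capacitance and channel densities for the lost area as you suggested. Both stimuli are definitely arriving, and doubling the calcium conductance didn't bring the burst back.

Most likely, the script shortened the apical trunk. Conserving axial resistance and rescaling for area doesn't preserve length or local impedance, and with a short trunk, pairing can fail to trigger the calcium spike. Extra calcium conductance can't help if it never activates.

Compare the soma-to-tuft distance in both models. If it shrank, restore it with one long, thin compartment carrying the trunk's active channels, and recompute the area scaling. Tune its length at your axial resistivity against both bursting and regular firing, since too long a trunk can also remove bursts.

If that fails, record along the apical dendrite in both models, giving each stimulus alone and then both together.

If the backpropagating spike is smaller, subdivide the trunk into segments of about 20 to 40 µm and restore the original sodium and A-type potassium gradients. Six compartments is coarse for active propagation.

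If that spike matches but the apical response is weak, or pairing gives no plateau, the calcium hot zone has probably been averaged into a large compartment. Give it its own compartment at the original electrotonic distance, separate from the tuft, and adjust the input to match the original local depolarization. Scale densities region by region, because a single area factor can distort their balance.

If a full calcium spike appears without a burst, too little current reaches the soma. Tune trunk axial resistance and check for an exaggerated somatic afterhyperpolarization.

Undo the calcium doubling before testing, since it can recruit extra calcium-activated potassium current, and sweep the pairing delay from 0 to 15 ms. Failing that, keep the original trunk and collapse only the basal, oblique and tuft branches.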